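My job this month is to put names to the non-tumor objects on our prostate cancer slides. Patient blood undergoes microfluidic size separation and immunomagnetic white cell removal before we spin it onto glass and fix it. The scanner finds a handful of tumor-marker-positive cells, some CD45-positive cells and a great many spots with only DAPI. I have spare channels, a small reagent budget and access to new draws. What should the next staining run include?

Add fluorescent concanavalin A so that bare nuclei have a signal of their own. That purchase comes first, because they may form about half the background, far more than erythroblasts. They are big enough to be retained, yet offer no surface antigens to beads or antibodies. The lectin binds sugars in their envelope.

Permeabilization would expose similar sugars inside whole cells. I will therefore stain before fixing, choose a cutoff using deliberately isolated nuclei versus intact cells, and verify that the separation survives slide preparation.

Among tumor-negative spots, a bare nucleus must be above that cutoff, negative for all lineage stains and free of cytoplasm in brightfield. CD45/CD16 will identify leukocytes, glycophorin A erythroblasts, and unbroken CD41 outlines with matching morphology megakaryocytes, each negative for the other three stains. Other patterns remain unassigned. I will tabulate counts per milliliter of blood and fractions of background.

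Naming over nine tenths is plausible, though the supporting evidence is slim. I will include identically handled healthy blood and revisit thresholds if I fall far short.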